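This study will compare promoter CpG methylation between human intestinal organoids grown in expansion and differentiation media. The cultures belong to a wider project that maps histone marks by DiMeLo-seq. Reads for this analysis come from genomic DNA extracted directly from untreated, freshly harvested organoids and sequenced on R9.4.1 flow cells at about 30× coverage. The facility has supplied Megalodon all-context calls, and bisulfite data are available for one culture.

We will use the supplied Megalodon calls. The all-context model loses CpG accuracy when reads also carry enzymatically added 6mA, in which case CpGs should be called with Nanopolish or nanoHiMe. These libraries, however, were made from DNA that never encountered an adenine methyltransferase, and human DNA has negligible 6mA of its own. Megalodon performs well on such material, so no second caller is needed. We will filter low-confidence calls, calculate methylated fractions per promoter, confirm routine agreement with the bisulfite sample, and compare the two media across replicate cultures.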